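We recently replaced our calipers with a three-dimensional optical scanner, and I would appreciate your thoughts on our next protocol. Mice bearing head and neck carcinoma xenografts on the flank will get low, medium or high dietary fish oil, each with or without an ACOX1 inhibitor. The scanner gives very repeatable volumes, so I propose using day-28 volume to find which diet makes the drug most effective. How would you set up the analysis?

Your scanner captures the surface, but this treatment may chiefly alter the interior. ACOX1 inhibition with abundant fish oil can leave an equally large mass containing fewer cancer cells, apparently through fluid accumulation, necrosis and perhaps stromal replacement. The distortion could vary with oil intake and obscure your comparison. Its magnitude is unknown, so report volume beside the following primary endpoint.

1. On day 28, photograph and weigh every tumor, then bisect it, drain it for a standard time and reweigh it.
2. Embed gently and sample at least three evenly separated planes. Use pan-keratin, vimentin and nuclear stains, with serial H&E for necrosis.
3. Analyze complete sections under blinded, preset thresholds, since handpicked fields miss depleted regions.
4. Measure non-necrotic, keratin-positive cells with intact nuclei as a fraction of all tissue area, disregarding skin, tears and cavities.
5. Multiply by drained weight for each mouse's viable burden.
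6. Using log burden, estimate the drug effect at each oil level and test the interaction.

Audit all six arms for lost tissue and agreement with manual annotation. Keep scanning for randomization, growth curves and humane limits.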